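To follow a gel's crosslinking without disturbing it, you can watch the new bonds fluoresce. But tissue matrix in the gel fluoresces already, and it dims when the crosslinking reagents go in, possibly because it is oxidised. Your progress curve can actually point downward.

Now think of bacteria in a tinted broth made from wood. They cloud it, but they can also strip out its colour, and the photometer reports only the balance. Growth gets overlooked. Both times, we have mistaken part of the sample's own appearance for our analyte.

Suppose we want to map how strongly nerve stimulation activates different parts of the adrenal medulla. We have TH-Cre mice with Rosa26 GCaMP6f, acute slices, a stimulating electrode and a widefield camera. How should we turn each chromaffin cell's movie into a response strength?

You'll suggest F/F0. But our counterpart of matrix and broth is autofluorescent tissue, and its light enters F0. It doesn't even have to fade. Wherever indicator is sparse, it could compress the ratio, and we would map a poorly labelled patch as poorly innervated.

TH-Cre labels unevenly, and in culture the faintest cells give roughly sevenfold smaller ratios with normal kinetics, probably through that compression. In slices we must check. Map resting brightness alongside amplitude, compare response timing, and stain for GFP and tyrosine hydroxylase. Compare regions only among well-labelled cells, reporting the faint ones separately. Sox10-Cre should give fuller coverage, but it also labels glia in slices, so verify each cell's identity.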